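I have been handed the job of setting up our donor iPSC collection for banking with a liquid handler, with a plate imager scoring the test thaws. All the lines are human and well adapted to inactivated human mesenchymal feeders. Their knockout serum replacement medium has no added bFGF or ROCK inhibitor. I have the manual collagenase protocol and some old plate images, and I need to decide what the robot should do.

My first instinct is to order wide-bore tips and protect the clumps. But that habit comes from other culture systems. With our feeders and no bFGF, fully dissociated cells are likely to give more colonies per vial, so I could end up carefully automating the poorer harvest.

I will program a PBS rinse, Accutase at 37°C until the colonies disperse, gentle mixing and dilution. After straining and five minutes at 200 × g, each well goes into one vial of our DMSO mixture. Thaws go onto fresh mesenchymal feeders. I am tempted to add bFGF as insurance, but here it would cut single-cell recovery, so it stays off the deck.

The imager should report undifferentiated, alkaline phosphatase-positive colonies at about day 12. I will divide the triplicate mean by the fraction of the source well seeded, since survival per cell would miss the advantage in numbers.

I cannot promise a particular gain from such limited evidence, especially with robotic pipetting. I will run matched collagenase wells first, then check markers and karyotype before committing the collection.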